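Anyone labeling cell-surface proteins with biotin would assume that a faint band means poor delivery to the surface. I've been reading that mouse TMC1 gets there and still labels badly. The lysines that the reagent needs are probably lying against the membrane or tied up in salt bridges.

My other reading was on nanoparticles. Ligands set level with a dense polymer coat pick up little protein, while the same ligands projecting above it pick up plenty. Burial is again the likely explanation. In both cases, the site's immediate surroundings seem to govern the signal.

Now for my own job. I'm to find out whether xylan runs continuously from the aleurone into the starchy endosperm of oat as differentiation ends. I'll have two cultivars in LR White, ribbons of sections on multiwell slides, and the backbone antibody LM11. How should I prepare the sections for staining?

I too have just one kind of site, in surroundings that change along the section, so a local obstruction would look like a local shortage. For lysine or ligand, I can read xylan backbone, and for membrane or coat, its side groups and the packed wall. My likely error is reporting a break in continuity.

Arabinofuranosidase is tempting, and nothing in that reading would tell me it falls short. But in oat it leaves three or four layers under the aleurone nearly blank, exactly where I need an answer. NaOH brings them up strongly, probably by taking off acetyl groups.

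I'll give every well 2 M urea for 30 minutes and a thorough rinse. Neighboring wells will get buffer, enzyme or NaOH, initially 0.1 M for 30, 45 and 60 minutes. After washing to neutrality and staining, I'll judge continuity only on intact alkali-treated sections whose signal has plateaued.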